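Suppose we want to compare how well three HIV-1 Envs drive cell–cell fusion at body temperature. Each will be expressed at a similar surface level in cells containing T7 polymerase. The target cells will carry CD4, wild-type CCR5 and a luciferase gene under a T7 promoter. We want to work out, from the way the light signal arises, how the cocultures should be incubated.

Combine the cells and incubate them directly at 37°C. The reasoning runs as follows.

Luciferase is made when fusion lets polymerase reach the reporter gene. Within the assay's linear range, signal above background therefore tracks fusion. Fusion in turn requires Env to engage CD4 and then CCR5, including the receptor's sulfated N-terminus.

When that segment is deleted and supplied as soluble S22, exposure to the peptide becomes another variable. For at least one Env, 200 μM S22 present from mixing, through 2 h at 27°C and then 2 h at 37°C, gives severalfold more fusion than direct warm coculture. Late addition loses that advantage.

Here the CCR5 is wild type. Every receptor brings its own N-terminus, so there is no rescue peptide whose exposure needs extending. A cool stage would also move some of the process away from the temperature we are asking about.

It follows that the quantity needed is each Env's signal minus the no-Env background after equal time in the warm. Run all three at 37°C from the start and compare those values.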